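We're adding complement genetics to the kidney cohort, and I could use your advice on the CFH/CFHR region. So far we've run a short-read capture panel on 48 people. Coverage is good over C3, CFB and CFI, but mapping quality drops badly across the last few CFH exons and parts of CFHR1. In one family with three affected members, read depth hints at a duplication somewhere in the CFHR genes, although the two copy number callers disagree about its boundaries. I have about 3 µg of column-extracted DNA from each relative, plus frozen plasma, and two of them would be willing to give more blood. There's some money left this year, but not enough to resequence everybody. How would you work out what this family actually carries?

I would run MLPA on the family first, then spend the remaining money on long-read sequencing of one affected member. The poor mapping is expected, because the end of CFH is nearly identical to part of CFHR1, and more short reads won't resolve it.

MRC Holland's P236 probemix covers this region and needs about 50 to 100 ng per reaction, so your column DNA is fine. Test all three affected members and any unaffected relatives in duplicate, with at least three similarly extracted references, ideally with two copies each of CFHR3 and CFHR1. The common CFHR3/CFHR1 deletion can mask a gain on the other chromosome and may be why your callers disagree. Check that the probes cover your suspected exons, and fill gaps with droplet digital PCR.

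Meanwhile, blot the plasma for FHR1, FHR2, FHR5 and factor H, starting with about 1 µL per lane, nonreduced, beside normal plasma. Internal duplications and hybrid genes often give an extra band of unexpected size, which shows that the protein is made. Many of these antibodies cross-react, so a CFHR1-deleted sample is a useful control.

MLPA won't show where an extra copy sits or its orientation. For that, take fresh EDTA blood from an affected volunteer, extract high molecular weight DNA, and have a core run nanopore adaptive sampling across CFH through CFHR5 with generous flanks. Aim for about 30-fold coverage with reads above 20 kb, and ask for haplotype assembly. PacBio HiFi genome sequencing is a good alternative if it's what your core does well, and optical mapping is the fallback for very large repeats.

You could skip long reads if MLPA suggests a known rearrangement, such as the CFHR5 exon 2 and 3 duplication in Cypriot families, and go straight to junction PCR. Either way, finish by Sanger sequencing the junction and using that PCR to test segregation cheaply. Have a diagnostic laboratory confirm it before it informs care or kidney donation.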